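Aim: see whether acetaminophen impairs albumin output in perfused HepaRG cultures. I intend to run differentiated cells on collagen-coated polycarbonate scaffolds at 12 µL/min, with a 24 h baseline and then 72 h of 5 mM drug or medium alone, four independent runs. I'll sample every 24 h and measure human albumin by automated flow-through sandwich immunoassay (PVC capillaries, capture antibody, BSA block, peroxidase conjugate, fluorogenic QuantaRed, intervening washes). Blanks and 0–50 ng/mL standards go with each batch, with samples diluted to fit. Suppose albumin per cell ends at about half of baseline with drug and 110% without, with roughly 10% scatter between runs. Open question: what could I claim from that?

Treated cultures end at 0.50/1.10, or about 45% of control. The gap of 60 percentage points is roughly six times the scatter between runs, so four independent runs should resolve it comfortably.

Could the capillary format or fluorescent readout create that gap? The chemistry is an ordinary sandwich immunoassay, and standards pass through the same system with every batch. Dilution keeps samples on the curve, any constant proportional bias cancels against baseline, and batch drift would affect both arms. Acetaminophen is washed away before the peroxidase reaction. There is no plausible route here to a twofold error confined to treated samples.

Expressing output per cell means that lower cell numbers alone do not explain the fall, although it doesn't distinguish a specific effect on albumin from general cell injury.

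I could claim that 5 mM acetaminophen for 72 h impairs albumin output in perfused, differentiated HepaRG cultures, halving secretion per cell from baseline and leaving it about 55% below time-matched controls, which maintain their output.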